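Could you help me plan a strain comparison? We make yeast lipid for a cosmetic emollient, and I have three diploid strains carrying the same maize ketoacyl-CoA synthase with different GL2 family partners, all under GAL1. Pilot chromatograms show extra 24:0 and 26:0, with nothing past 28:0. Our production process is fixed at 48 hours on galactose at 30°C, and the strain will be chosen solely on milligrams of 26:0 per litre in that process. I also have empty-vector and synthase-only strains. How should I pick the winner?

The usual approach is to induce with galactose and compare fatty acid profiles, and its weakness is that it can understate how long a chain a pair can make. That matters when someone concludes that an accessory protein cannot extend chains, a claim that needs testing with the constitutive GPD promoter on glucose for 72 hours. Your decision, however, rests on 26:0 yield in a fixed galactose process. Those are exactly the conditions to measure, so go ahead as usual.

1. Start at least three independent cultures of each candidate and of your two control strains, keeping plasmid selection throughout.

2. Prepare the precultures as you do for production, and transfer them to galactose at the same cell density. Avoid carrying over glucose, which represses GAL1.

3. Grow for 48 hours at 30°C, with matching volumes and aeration, and randomize positions in the shaker.

4. Harvest a measured volume from each flask, then wash, dry and weigh the cells.

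5. Add a known mass of an odd-chain fatty acid that your cells lack as an internal standard. Prepare methyl esters with acidic methanol, which also releases the 26:0 bound in sphingolipids, and extract them into hexane.

6. Run the samples on the gas chromatograph in random order, with a blank and a 26:0 calibration series treated in the same way.

7. Convert each ratio of 26:0 area to internal standard area into milligrams using the calibration, and divide by the litres harvested.

8. Compare the means and their confidence intervals, then confirm the leader in a separate run in your production vessel. If two candidates are too close to distinguish, take both forward.

Report the ranking with the host, promoter, medium and harvest time. The absence of products beyond 28:0 has no bearing on this choice, and you have no reason to reclone.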